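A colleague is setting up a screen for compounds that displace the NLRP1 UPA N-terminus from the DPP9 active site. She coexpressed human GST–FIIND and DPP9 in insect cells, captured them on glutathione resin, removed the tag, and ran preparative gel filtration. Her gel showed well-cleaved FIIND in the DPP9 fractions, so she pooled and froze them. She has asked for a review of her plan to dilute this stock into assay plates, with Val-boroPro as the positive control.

The stock needs remaking before any plates are filled, because it probably lacks the interaction she wants to disrupt. The active site is occupied by a second, free UPA. Autocleaved FIIND stays tightly assembled and releases too little to fill that role.

Her purification looked successful because FIIND alone binds DPP9, with a Kd of about 2–4 µM. Occupancy is F/(Kd + F), so at a free FIIND concentration of 0.5 µM, only about 15% of sites are filled. This binding also survives Val-boroPro, so even her positive control could appear inactive.

She should coinfect with a third virus encoding SUMO fused directly to UPA at residue 1213. Cellular proteases will expose the native N-terminus. After purifying as before, she should run SEC–MALS at 0.5–1 mg/ml and fit each part of the expected double peak separately. A leading species of 250–265 kDa supports ternary assembly, whereas 190–200 kDa means bare DPP9 dimer.

Results differ between labs, so she should run her old stock alongside, then confirm that the new complex survives dilution to assay concentration.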